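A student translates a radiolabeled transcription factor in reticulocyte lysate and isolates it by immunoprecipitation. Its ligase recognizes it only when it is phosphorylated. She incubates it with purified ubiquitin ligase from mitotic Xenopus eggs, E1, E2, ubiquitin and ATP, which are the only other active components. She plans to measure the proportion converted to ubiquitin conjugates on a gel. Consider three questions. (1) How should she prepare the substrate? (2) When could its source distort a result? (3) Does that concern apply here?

(1) She should use the substrate as prepared and measure conjugates as usual, alongside a reaction without ligase.

(2) In whole mitotic extract, phosphates acquired during translation can hasten hyperphosphorylation and let some proteins escape degradation. There, one compares untreated substrate with a portion treated with phosphatase beads and cleared on a spin column.

(3) It does not apply, because her reaction contains no kinases to drive hyperphosphorylation. Nothing could restore phosphates either, so removing them would take away the signal the ligase needs and could sharply reduce ubiquitylation.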